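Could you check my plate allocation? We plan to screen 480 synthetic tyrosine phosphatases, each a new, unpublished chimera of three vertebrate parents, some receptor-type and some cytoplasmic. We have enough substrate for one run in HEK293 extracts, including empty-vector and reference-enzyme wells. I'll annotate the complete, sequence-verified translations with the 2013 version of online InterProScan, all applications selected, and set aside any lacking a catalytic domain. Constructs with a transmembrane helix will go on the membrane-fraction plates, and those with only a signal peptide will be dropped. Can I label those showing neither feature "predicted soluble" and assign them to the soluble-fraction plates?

I can treat a missing feature as evidence only if the search would have looked for it and could have found it. As I remember the 2013 online InterProScan, its applications included TMHMM and SignalP, so selecting everything runs both relevant predictions. I am relying on that recollection, but the receptor-type constructs will confirm it in the ordinary output when their helices appear.

Next I consider whether unpublished chimeras could come back blank simply because they are new. A lookup of precomputed annotations would miss them, but InterProScan analyzes unmatched sequences directly. The predictors were trained on natural proteins, yet they respond mainly to local properties, such as a hydrophobic stretch of about twenty residues or an N-terminal leader. Those properties persist when vertebrate segments are recombined. Complete, verified translations also mean that no leader or C-terminal anchor is missing from the input.

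A signal peptide can be confused with an N-terminal helix, but either call keeps a construct out of the group showing neither feature. A receptor-derived construct that has lost both its leader and its helix should remain in the cytosol, so its ancestry doesn't trouble me.

That leaves behavior these predictors don't address. Some phosphatases associate with membranes through lipid attachments or binding domains, although peripheral association usually leaves a soluble pool on overexpression, and nothing stated points to lipid-anchored parents. Some chimeras will also misfold and pellet. With only one run, that could cost some hits, but moving aggregated enzyme to a membrane plate would be unlikely to recover its activity, and the label makes no promise about folding.

I see little risk of systematic misallocation, so I would label those constructs "predicted soluble" and put them on the soluble-fraction plates as planned.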